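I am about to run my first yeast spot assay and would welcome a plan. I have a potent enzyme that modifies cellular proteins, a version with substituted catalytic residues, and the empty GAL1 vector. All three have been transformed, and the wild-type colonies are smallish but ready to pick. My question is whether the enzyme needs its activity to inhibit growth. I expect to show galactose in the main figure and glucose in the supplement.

Leave room for both in the main figure, since glucose may hold your answer. Background expression of a potent enzyme can already slow yeast, as those small colonies hint, while full induction can make a weakened mutant look just as inhibitory.

Grow several fresh colonies per construct in selective glucose, with no raffinose step. Set each culture to an OD600 of 1.0, prepare a fivefold series and place 4 µL drops on selective glucose and galactose. Allow three to five days at 30°C.

Beginning with glucose, find the plate where the mutant grows and the wild type falls behind, judging each against the vector. That separation supports a need for catalysis even if galactose stops both. When glucose shows no defect, use galactose. Should both go from healthy on glucose to absent on galactose, try a titratable promoter. Should both fail on glucose, reduce expression.

This behavior is documented only thinly, so check your own mutant for protein after a short induction and for activity in vitro.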